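Soak a dried blood spot in water, freeze the extract, and weeks later it can hold more of the metabolite NAD+ than it began with. Enzymes probably survive the drying and make it from related molecules, so a deficient patient could look healthy.

Now put thawed, unfixed brain into a warm metal stain for a month. Few neurons appear, because the tissue digests itself, probably before the stain gets in. In both cases, the sample keeps reacting while we wait, and we measure what it has become.

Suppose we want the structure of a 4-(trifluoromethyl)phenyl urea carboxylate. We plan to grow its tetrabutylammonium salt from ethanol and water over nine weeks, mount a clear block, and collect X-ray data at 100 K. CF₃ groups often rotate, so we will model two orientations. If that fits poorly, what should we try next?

Notice that we too have a long wait, with a compound sitting among things that it might react with. Given time, even a slow reaction replaces starting material with product. Here the vial is our extract and water is the available reactant, though no enzyme is involved. If we simply add a third orientation, we may be fitting fluorines that have left, and publishing the wrong compound.

You couldn't guess the product from the analogy, so I will tell you. In this kind of salt, aryl CF₃ can become a carboxylic acid during weeks in aqueous ethanol. The evidence is thin and the rate unknown, but test for it before modelling any more disorder. Delete the fluorines and inspect the difference map. Two peaks about 123° apart around a planar carbon indicate carboxyl, whereas CF₃ gives three about 106° apart, or a ring. Then compare the mother liquor, washed crystals and original solid by high-resolution negative electrospray mass spectrometry, looking for a loss of 23.998 Da. If both tests say carboxyl, refine two unrestrained oxygens and report a different compound.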